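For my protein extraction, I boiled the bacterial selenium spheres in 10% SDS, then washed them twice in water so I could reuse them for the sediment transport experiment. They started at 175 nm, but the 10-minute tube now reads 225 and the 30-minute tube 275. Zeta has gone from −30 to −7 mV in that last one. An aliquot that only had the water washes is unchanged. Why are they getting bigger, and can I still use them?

They are most likely aggregating because boiling SDS stripped off much of the protein coat that helped keep them apart. At −7 mV there is little charge repulsion left, and the unchanged water control rules out the washes alone. Heat can also fuse amorphous selenium spheres and start crystallising them, so some of the growth may be permanent.

I wouldn't use them to represent native particles in the transport experiment. Size and surface chemistry control retention in sediment, and both have changed, even if the 10-minute tube looks less affected. Residual SDS could also alter their mobility. Use the water-washed aliquot or a fresh batch, and in future split the stock before extraction. Don't count on milder Triton X-100 to make them reusable, as it can aggregate them too.

They could still serve as a partly stripped comparison. Size after SDS tracks coat loss in some preps but not others, so assay the remaining protein and lipid against your water control. Bath sonicate an aliquot for five to ten minutes, keeping it cool, then measure size and zeta in your test water immediately and after the length of a column run. A return towards 175 nm indicates loose clumps, while no change suggests tight aggregates or fusion, which TEM can distinguish. Grey or black colour, or rods, would point to crystallisation, and I would discard those.

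If material is short, incubating redispersed particles with about 1 mg/mL BSA may restore stability, but you would need to report them as recoated particles.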